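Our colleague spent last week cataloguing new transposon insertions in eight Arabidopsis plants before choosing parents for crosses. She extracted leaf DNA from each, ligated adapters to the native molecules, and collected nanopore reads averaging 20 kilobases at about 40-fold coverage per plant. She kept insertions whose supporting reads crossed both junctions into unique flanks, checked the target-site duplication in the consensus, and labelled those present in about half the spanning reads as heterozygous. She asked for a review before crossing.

Her analysis is appropriate. Demanding two junctions and a heterozygous read share would be a mistake with transposon-anchored PCR, where each end amplifies at its own rate and a true insertion may be faint or one-ended. Such data call for accepting either end and seeking it in independently sampled pools.

Here she sequenced native molecules, so no amplification could favor one junction. A single long read carries both ends, and the fraction of spanning reads is a fair guide to genotype. She can keep her criteria and make the crosses.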